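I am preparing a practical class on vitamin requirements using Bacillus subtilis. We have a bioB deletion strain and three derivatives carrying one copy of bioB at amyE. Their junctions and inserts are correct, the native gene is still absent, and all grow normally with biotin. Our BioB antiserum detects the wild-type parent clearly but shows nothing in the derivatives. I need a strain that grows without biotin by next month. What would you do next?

Your three strains pass every genetic check, and the only evidence against them comes from an antiserum of unknown sensitivity. Seeing the parent's band does not tell you whether a tenth as much protein would show. Cells need very little biotin, so an undetectable amount of enzyme could be enough. Test these strains before rebuilding anything.

Wash all three, the parent, and the deletion strain, then passage them in biotin-free medium to reduce carryover. Start fresh cultures at equal densities with and without biotin, and follow optical density on three separate days. Confirm that the deletion strain stalls without the vitamin.

Choose a comparison time beforehand, while the parent would still be growing. From the fold increases without biotin, calculate (derivative − mutant)/(parent − mutant). Record all three results, and use a strain that repeatedly scores near one, whatever its blot looks like.

I cannot promise rescue, because the amount of BioB needed under your conditions is unknown. Blotting serial dilutions of parent lysate will show how much enzyme those empty lanes could conceal.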